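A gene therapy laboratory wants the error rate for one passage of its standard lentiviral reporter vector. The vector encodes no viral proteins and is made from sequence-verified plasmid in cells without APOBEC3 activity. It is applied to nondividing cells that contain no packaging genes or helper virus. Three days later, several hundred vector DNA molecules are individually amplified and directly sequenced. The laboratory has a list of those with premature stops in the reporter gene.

Begin with one molecule passing through one cycle. If errors occur at rate μ per nucleotide and the three alternative bases are equally likely, a particular substitution has probability μ/3. If the reporter offers R substitutions that create a stop, each molecule acquires Rμ/3 stops on average. Across n molecules there are T = nR opportunities, so the expected number of events is Tμ/3.

The next step is to connect events to observations. During a spreading infection, a defective genome can be propagated, probably with proteins from intact neighbours. One event then yields several sequences, and matching stops within a host should usually count once.

Here, however, the recipient cells cannot package the vector and do not divide. Each sampled molecule comes from its own reverse transcription and leaves no descendants. Even two matching stops should be treated as two events, and merging them would throw away information.

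Thus N is simply the number of stops observed. Setting N = Tμ/3 gives μ = 3N/T for the whole passage. Multiply the exact Poisson limits for N by 3/T to obtain its interval.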